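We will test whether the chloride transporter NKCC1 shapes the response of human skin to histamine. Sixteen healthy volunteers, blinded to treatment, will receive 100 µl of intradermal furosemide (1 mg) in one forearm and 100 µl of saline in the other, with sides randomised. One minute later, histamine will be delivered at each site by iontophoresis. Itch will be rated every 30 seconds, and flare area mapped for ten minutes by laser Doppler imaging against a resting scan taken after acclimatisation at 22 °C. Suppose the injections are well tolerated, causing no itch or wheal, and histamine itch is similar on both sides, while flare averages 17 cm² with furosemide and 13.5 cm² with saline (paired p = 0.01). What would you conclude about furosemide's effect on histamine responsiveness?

Flare is about a quarter larger with furosemide, while itch is similar. The easy reading is that blocking NKCC1 enhances the vascular response to histamine. Randomised sides and pairing deal with arm and person differences, acclimatisation limits thermal drift, and chance is an unattractive explanation at this p value. A systemic effect of 1 mg should be small and reach both arms.

If that reading proved false, the likeliest reason would be that the injection raised perfusion by itself. The reference is a resting scan, so anything caused by either the injection or histamine counts as flare. Furosemide can relax vessels, and this solution is about 30 mM and normally alkaline. Saline controls for the needle and volume, but for neither of those properties.

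Could that matter over such a large area? A 100 µl bleb lies well inside the flare, and the drug should not diffuse two centimetres in ten minutes, so direct relaxation at the bleb is a weak explanation. However, a concentrated alkaline injection could excite sensory fibres and produce its own spreading axon reflex. Treating the flares as circles, their radii differ by only about 2.5 mm. A modest added flow could lift that rim above threshold with no change in histamine sensitivity.

The absence of itch and wheal argues against substantial mast cell activation, but vasodilation can occur without either, though results differ between labs on whether saline or furosemide injections cause such a flare by themselves. Good tolerance makes strong irritation unlikely while leaving mild stimulation possible. Similar histamine itch offers no support for general sensitisation, though it cannot exclude a selective vascular effect.

I would conclude that the furosemide injection followed by histamine gives a larger hyperaemic area, without a detected change in itch, and that altered histamine responsiveness remains unshown. The one check I would add is both injections followed by histamine-free iontophoresis, scanned on the same schedule. I am confident that this control is needed before invoking NKCC1, but unsure whether independent vasodilation explains the whole difference.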